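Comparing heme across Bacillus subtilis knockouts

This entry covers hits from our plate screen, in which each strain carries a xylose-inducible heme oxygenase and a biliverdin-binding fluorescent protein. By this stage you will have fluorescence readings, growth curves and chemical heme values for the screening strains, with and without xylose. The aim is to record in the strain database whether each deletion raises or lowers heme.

This sensor consumes heme, and uninduced cells can still express it. A chemically confirmed deficit may therefore become an excess in sensor-free cells.

1. Prepare empty-vector parent and knockout, because withholding xylose does not remove the sensor.
2. Grow them alongside induced and uninduced sensor strains, matching medium, heme supply and harvest time so that the groups are comparable.
3. Assay heme chemically per unit biomass, since empty-vector cells give no reporter signal.
4. Record the empty-vector knockout/parent ratio as the deletion's effect, because the other ratios include any disturbance from the sensor.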